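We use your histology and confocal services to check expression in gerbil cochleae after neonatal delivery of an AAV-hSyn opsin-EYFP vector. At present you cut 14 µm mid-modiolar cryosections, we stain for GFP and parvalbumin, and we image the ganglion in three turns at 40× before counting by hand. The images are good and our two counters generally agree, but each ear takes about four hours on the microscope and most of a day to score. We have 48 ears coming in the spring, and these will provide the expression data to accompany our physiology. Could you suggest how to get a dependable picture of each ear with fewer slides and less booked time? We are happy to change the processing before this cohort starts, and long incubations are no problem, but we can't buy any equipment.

If you can borrow a vibratome, I'd cut 220 µm sections perpendicular to the modiolus, keeping one per turn. These show rows of inner hair cells with their neurons, whereas your cryosections catch very few. That matters for your physiology because, despite hSyn, neonatal AAV-PHP.S can put opsin in most inner hair cells. Other capsids need checking.

Fix for an hour in 3.7% formaldehyde and decalcify for a week in 0.12 M EDTA. Block and permeabilise, add anti-calretinin (1:500) for inner hair cells, and allow 72 hours for primaries and 48 for secondaries at 4°C. Clear in FOCM and take 30 µm stacks at 40×.

Detect parvalbumin-positive somata with Cellpose or Fiji, then score GFP around their rims, since the opsin is membrane-bound. Count total and positive neurons per volume, and inner hair cells per 100 µm. Set thresholds on uninjected animals, because vector can reach the opposite ear.

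Without a vibratome, clear cochleae whole in inexpensive ethyl cinnamate. Fix overnight in 4% PFA, decalcify in 10% EDTA for one to two weeks, trim and permeabilise. Allow five days each for primaries and red and far-red secondaries before ethanol dehydration, keeping anti-GFP since EYFP fades. Image both cell types at 10× with 2 to 3 µm steps in a glass chamber, checking working distance. Aim for an hour per ear.

Pilot three or four spare ears, having your counters validate each turn. If penetration or resolution disappoints, put three or four well-spaced cryosections on one slide and automate counting at 20×. That gives percentage transduced, though not total neuron numbers, and hair cells would need separate whole mounts.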